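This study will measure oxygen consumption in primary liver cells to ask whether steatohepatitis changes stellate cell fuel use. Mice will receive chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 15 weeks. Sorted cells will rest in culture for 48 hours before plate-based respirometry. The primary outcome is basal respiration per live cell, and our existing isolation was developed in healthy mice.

Cells from CDAHFD livers will spend two days in culture, enough time for accompanying bacteria to multiply and consume oxygen. Such bacteria probably travel from the gut during life, so sterile reagents alone are insufficient.

**Bacterial control.** In both groups, all digestion, wash, gradient, staining and sorting buffers will contain penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Only the opening EGTA perfusion is exempt. The medium will also contain antibiotics.

**Pilot.** We will inspect one preparation per diet and a buffer-only well daily. Contamination restricted to CDAHFD will prompt 16S qPCR on liver tissue. These working doses guarantee neither sterility nor unchanged metabolism, so we will also measure chow cells with and without them.

**Isolation.** Diseased livers will receive 50 mL of collagenase I (375 U/mL) and dispase (2 U/mL) at 6 mL/min, about twice the chow enzyme strength. Minced tissue will incubate for 25 minutes at 37°C. After 15 minutes at 600 g, we will remove the fat, wash in PBS and separate on Nycodenz.

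**Populations.** We will not assume that fibrosis empties cells of droplets. Blue-only cells (405 nm excitation) and droplet-rich green cells (488 nm, gated against chow) will be collected separately with a 100 µm nozzle at 25 psi. Because the green cells are fragile, we will favor medium side scatter on a linear 561 nm display and confirm distinct droplets by microscopy. Cells will be counted manually and plated that day, allowing for about a fifth being dead.

**Identity.** Green cells will be described as presumptive stellate cells pending desmin, CD45 and F4/80 co-staining with non-green labels.

**Analysis.** Preparations showing bacteria will be excluded and reported by diet. We will average wells within each mouse, compare blue-only cells between diets, and report the green population separately.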